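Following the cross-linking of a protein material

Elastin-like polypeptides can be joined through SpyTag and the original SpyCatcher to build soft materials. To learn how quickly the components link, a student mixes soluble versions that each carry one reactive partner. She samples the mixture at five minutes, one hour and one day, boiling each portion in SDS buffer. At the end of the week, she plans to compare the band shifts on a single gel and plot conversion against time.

A single gel is convenient, but these samples may go on changing while they wait. Conjugate can apparently form even after boiling in SDS, perhaps because a portion of the SpyCatcher refolds. Early samples have the most unreacted material and therefore the most room to rise, which can make linking seem faster than it is.

The better design reverses the schedule. The student starts separate reactions one day, one hour and five minutes before a common finish. With the gel ready, she adds SDS buffer to all three, heats them at 95 °C for five minutes, and runs them straight away. Conversion is 1 − U/U0, where U is the intensity of the unshifted tagged polypeptide and U0 is that of an equally loaded unreacted reference.

The effect is not well characterized, so any storage needs a direct test. A stored aliquot of an incomplete reaction should match a freshly run one within replicate variation, and partners boiled apart, then stored together, should yield negligible conjugate. Without that test, stored samples provide only upper bounds.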